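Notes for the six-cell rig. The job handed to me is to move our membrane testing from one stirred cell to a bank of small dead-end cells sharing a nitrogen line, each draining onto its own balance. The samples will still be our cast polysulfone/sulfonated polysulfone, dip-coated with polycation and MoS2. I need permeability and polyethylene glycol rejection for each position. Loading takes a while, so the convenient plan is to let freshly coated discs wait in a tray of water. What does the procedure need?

The tray is what I have to think about. These coatings can partly peel off in water when they have never been dried, and a different rig does nothing to change that. Keeping everything wet appeals to me because it avoids restacking and pore collapse, but I can't rely on charge to hold the film. A disc missing some coating could even look like my best performer on the balance.

Brief drying largely prevents the peeling, so it belongs ahead of the tray. I'll use PrGO, the reduced graphene oxide functionalized with poly(diallyldimethylammonium chloride). I should expect drying to take about 20% off its permeability, whereas the free polymer would lose about 40%.

For assembly, I'll presonicate the PrGO and the MoS2, each at 0.5 g/L and about pH 7. The negatively charged support gets 15 minutes in PrGO, a water rinse, 15 minutes in MoS2 and another rinse. I'll do nine rounds, comfortably below the twelve or so beyond which delamination starts.

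Next comes the oven, at 60 °C for 10 minutes. I want the support to retain some water, as a precaution against its pores collapsing. Could I just leave the discs on the bench? The benefit might come from closer contact or from heat rearranging the polymer, and bench drying would fail if it is the heat. The oven covers both.

After that I'll immerse the discs and look for loose film. One position goes to bare support with the same oven treatment, since drying lowers its permeability too. I'll precompress all six at 60 psi, drop to 40 psi, and divide each volumetric flow by area and pressure. Then I'll feed 300 mg/L of 3350 Da polyethylene glycol and calculate rejection as 1 − Cpermeate/Cfeed.

My first run will be five PrGO discs and one bare control, all given their ten minutes in the oven before they touch the tray.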